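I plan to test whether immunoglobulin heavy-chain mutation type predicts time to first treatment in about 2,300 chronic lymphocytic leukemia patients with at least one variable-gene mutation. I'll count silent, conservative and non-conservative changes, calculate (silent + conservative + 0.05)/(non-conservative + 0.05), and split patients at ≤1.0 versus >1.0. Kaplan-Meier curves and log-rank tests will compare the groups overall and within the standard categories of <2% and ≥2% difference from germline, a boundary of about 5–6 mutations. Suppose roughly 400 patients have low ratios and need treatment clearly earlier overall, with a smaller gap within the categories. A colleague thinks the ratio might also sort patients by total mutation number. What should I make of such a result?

I start with what a mutation-type ratio needs in order to work. Such ratios suit sequences with enough changes for the proportion to be stable. Many of these patients have only a handful, so the chance of crossing my cutoff could depend on the count itself.

My low group is everyone whose non-conservative changes make up at least half the total, since adding 0.05 to both sides reclassifies nobody. Suppose, roughly, that each mutation has a 30% chance of being non-conservative, with no biological differences between patients. The chance of a low ratio is then 30% with one mutation, 51% with two, 35% with four, 15% with ten and 5% with twenty. Chance alone could therefore supply a group of about 400, strongly enriched for lightly mutated patients. Those patients are already known to need treatment earlier, so the effect is large enough to produce a clear overall separation.

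Would splitting at 2% rescue me? It removes much of the imbalance, which would explain the smaller gaps. But the upper category runs from about six mutations to several dozen, and low ratios will cluster near its bottom, where prognosis tends to be less favourable. Below 2%, the imbalance is weaker and irregular because ties count as low, so a gap there would be more interesting, though still not adjusted for count.

I would conclude that my colleague is very probably right, and that this result does not establish an effect of mutation type. I would compare mutation counts between the groups, then fit a Cox model with total count as a flexible term and ask whether the non-conservative fraction adds anything. I would also shuffle ratio labels among patients with identical counts to see how much separation number alone produces. Only an effect beyond that would support mutation type as an independent predictor.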